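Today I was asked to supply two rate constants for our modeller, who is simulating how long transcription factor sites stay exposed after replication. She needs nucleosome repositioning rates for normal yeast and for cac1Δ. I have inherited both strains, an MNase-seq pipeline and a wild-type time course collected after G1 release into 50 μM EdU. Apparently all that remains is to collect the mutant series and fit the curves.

My first instinct is to copy the existing protocol, but what would that constant describe? In cac1Δ, this much EdU can engage the checkpoint and severely hamper S phase, even though wild type manages. Her simulation would treat any resulting delay as exposure caused by missing CAF-1. Extending the series would leave the stress in place. The evidence is only qualitative, so I'll check DNA content and Rad53 activation with and without EdU.

For the fits, I need fresh density-labelled series from both strains. I'll grow them fully heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, give alpha factor for 90 minutes, continue the arrest for an hour in light medium, and release without analogue. CsCl gradients will split each MNase digest into heavy-light and heavy-heavy DNA for sequencing.

I'll fit the convergence of those profiles against DNA age, taken as the one-sided distance enclosing half the reads at isolated origins divided by 1.6 kb/min.

I must warn her that I can't see below about five minutes, when wild type has nearly finished. Its density series may only bound the rate, so the old EdU data remain useful for its earliest kinetics.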